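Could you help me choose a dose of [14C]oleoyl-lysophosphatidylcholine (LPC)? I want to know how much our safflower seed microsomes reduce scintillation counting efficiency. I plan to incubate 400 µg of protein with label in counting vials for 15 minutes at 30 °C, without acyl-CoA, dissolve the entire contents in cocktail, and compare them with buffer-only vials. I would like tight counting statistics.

Tight statistics suggest adding plenty, and loading a reaction heavily can divert it from its usual product. Indeed, LPC far above these membranes' own level, about 14 nmol/mg, can give mainly free fatty acid instead of phosphatidylcholine. Anyone measuring that split should match the dose to the native pool.

The shift may happen in your vials too, but it could only affect an answer that depends on which lipid carries the label. You dissolve and count everything together, and carbon-14 decays identically in all of them.

Use any convenient dose that dissolves fully and lies within the counter's range. Pipette the same amount into every vial, collect at least 10,000 counts each for about 1% counting error, and divide the count rate with microsomes by that with buffer.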